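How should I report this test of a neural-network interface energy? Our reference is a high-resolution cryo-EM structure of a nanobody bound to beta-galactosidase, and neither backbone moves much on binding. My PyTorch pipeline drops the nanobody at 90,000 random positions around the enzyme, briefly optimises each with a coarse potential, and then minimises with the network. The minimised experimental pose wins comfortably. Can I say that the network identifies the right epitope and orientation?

A quick yes could certify a network that actually prefers the wrong epitope. Your experimental pose begins in its energy well, while other wells count only if a random placement happens to fall close by. Changing the scoring technology doesn't remove that advantage, and minimising the winners for longer won't either.

Replace the brief coarse optimisation with rigid-body replica-exchange Monte Carlo. Hot replicas let the nanobody detach and move, and cold ones explore the sites it finds. Tune three temperatures for overlapping energies and roughly 25% swap acceptance, and restrain the separation loosely. Run four independent simulations, checking for repeated binding and unbinding and for shared, well-populated regions.

Next, minimise all saved poses with the network, excluding only the hottest level and severe clashes. Compare their interface energies with identically treated experimental poses, counting symmetry-equivalent sites as native.

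If another basin is clearly deeper, the network fails. If sampling hasn't converged, you have no verdict. Even a clear, converged native win is provisional, because your coarse potential may avoid minima that the network likes.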